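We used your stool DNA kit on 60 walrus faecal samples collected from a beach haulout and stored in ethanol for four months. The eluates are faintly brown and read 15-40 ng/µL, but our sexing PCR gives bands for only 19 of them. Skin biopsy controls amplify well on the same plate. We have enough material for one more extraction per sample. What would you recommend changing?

The brown tint makes PCR inhibitors likeliest, followed by scarce or degraded walrus DNA, since your readings include bacterial DNA. Test the existing eluates first.

1. Run eight failures at 1:5 and 1:20 with 0.4 µg/µL BSA. Also spike skin DNA into each undiluted eluate, where failure confirms inhibition.
2. If they are inhibited, use whichever dilution works, or an inhibitor removal column.
3. If the spikes amplify, try targets under 150 bp and 40 to 45 cycles.
4. Re-extract only persistent failures. Use the outer surface if identifiable, as it holds more host cells. Evaporate the ethanol, repeat the inhibitor removal step, add a wash and elute in 50 µL. Halve the input for inhibited samples.

Run triplicates before calling females, because Y dropout makes males look female.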